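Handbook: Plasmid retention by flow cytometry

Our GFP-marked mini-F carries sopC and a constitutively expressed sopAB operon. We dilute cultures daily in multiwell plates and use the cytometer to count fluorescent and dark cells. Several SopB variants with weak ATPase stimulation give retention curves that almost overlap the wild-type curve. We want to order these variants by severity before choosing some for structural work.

1. Move each operon to a compatible low-copy vector, leaving sopC on a reporter without killing genes. Expression beside the centromere, even constitutive expression, can hide defects however many cells you count. Separation can reveal differences of hundreds of times.
2. Tune expression until wild type fully stabilizes the reporter, and include empty vector to define maximum loss.
3. Select only for the supply vector, so dark cells survive. From fluorescent fractions F over n generations, calculate L = 1 − (Fₙ/F₀)^(1/n).
4. Rank by L(mutant)/L(wild type). Also report native-locus rates, because sensitized rates do not estimate natural loss.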